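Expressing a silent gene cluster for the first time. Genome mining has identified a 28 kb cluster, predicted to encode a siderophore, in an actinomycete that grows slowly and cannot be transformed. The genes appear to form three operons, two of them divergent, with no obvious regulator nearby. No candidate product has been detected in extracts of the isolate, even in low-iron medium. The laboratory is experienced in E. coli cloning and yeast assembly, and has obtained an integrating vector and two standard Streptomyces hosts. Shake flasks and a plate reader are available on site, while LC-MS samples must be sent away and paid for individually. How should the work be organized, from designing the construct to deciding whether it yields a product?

I would refactor the cluster, since low iron has failed and there is no regulator to exploit. Assemble overlapping 4 to 6 kb PCR fragments in yeast, adding a yeast origin and marker to your vector. Drive the divergent operons with back-to-back promoters and the third separately, using dissimilar sequences to limit recombination. Retain the transporters and sequence the whole plasmid.

Conjugate into both hosts from ET12567/pUZ8002. Grow three exconjugants each, alongside empty-vector controls, in low-iron and iron-replete defined media at 30 °C. Moderate iron should repress host siderophores while your promoters stay active.

Assay supernatants on days two, four and six with chrome azurol S at 630 nm, including medium blanks. Even constitutive promoters can give late production, so finish the series before sending the best sample and its control for LC-MS, looking for new masses with iron-bound partners. If everything is negative, check each operon by RT-PCR first. If all three are transcribed, try other combinations of promoter strengths, since imbalance between operons can limit production.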